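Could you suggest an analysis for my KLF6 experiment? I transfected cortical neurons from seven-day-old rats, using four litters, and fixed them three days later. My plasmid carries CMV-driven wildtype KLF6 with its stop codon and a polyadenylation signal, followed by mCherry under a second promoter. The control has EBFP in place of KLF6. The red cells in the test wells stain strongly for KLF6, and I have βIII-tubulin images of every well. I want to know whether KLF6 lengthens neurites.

Images like yours arise when a fraction of the neurons take up DNA and a fluorescent protein marks which ones to trace. Their lengths reflect whatever form of KLF6 the plasmid makes, so the construct deserves a look first.

Trouble arises when KLF6 is translated in one reading frame with the marker, as KLF6-2A-mCherry. That design can remove most of the growth effect, although the related VP16-KLF7 tolerates it. The remedy there is untagged KLF6 with a separate reporter plasmid, at one part reporter to four parts test plasmid.

Your KLF6 ends at its own stop codon, and mCherry has its own promoter. The protein is already untagged, and your staining shows that the red cells express it. Go ahead with the images you have.

1. Trace βIII-tubulin in at least 200 mCherry-positive neurons per condition.
2. Calculate mean length for each condition within each litter.
3. Compare the four pairs of means with a paired test.
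4. Report KLF6 as a percentage of the EBFP control, with a confidence interval.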